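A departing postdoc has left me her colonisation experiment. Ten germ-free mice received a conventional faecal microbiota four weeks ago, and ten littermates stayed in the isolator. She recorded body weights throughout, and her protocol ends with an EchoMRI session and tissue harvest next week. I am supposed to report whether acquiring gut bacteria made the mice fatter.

Most people would divide scanned fat by body weight and compare percentages. Both numbers worry me. Around a tenth of a germ-free mouse is caecum, which shrinks on colonisation, and the machine can treat its contents as fat. That may explain very little of one animal's reading and close to half of another's, so a real gain after colonisation could vanish.

Could I use caecum-free weight? That only mends the denominator. Could I cut the caecum out and scan again? That can drive up fat values in mice with a normal microbiota.

I need to weigh the fat itself, with two benches at harvest. At mine, each mouse is weighed and its full caecum removed and weighed. At the other, a blinded labmate takes interscapular brown, inguinal and visceral pads, following identical landmarks every time. My main result will come from pad grams = intercept + colonisation effect + slope × caecum-free body mass.

The error's size is only roughly known, so I will plot scans against pad totals and look for germ-free points sitting high.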